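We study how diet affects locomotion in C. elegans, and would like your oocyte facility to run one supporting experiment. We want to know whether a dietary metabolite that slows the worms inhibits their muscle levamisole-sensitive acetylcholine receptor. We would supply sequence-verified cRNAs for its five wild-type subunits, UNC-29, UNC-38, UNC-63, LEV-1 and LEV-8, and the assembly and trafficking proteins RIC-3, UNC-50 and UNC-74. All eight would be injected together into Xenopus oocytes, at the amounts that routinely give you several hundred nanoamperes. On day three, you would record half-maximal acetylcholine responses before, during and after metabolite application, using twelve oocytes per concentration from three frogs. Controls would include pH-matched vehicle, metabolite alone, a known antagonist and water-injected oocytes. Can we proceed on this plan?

Let's see whether this could miss real inhibition or report some that isn't there. Poor expression would be my first thought with this receptor, but you have the five subunits and three helper proteins that I know it needs, at amounts already giving us several hundred nanoamperes. Half of that leaves ample signal for measuring a reduction.

Could we be recording the wrong receptor? Incomplete subunit combinations generally express very poorly, and the worm's other muscle nicotinic receptor requires ACR-16, which you aren't injecting. Any native acetylcholine response should appear in the water-injected oocytes, so I can let that go.

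Rundown or desensitisation could resemble inhibition, but the vehicle runs and washout responses would expose them. An acidic metabolite is covered by matching pH. One that activates the receptor and then desensitises it should show a current when applied alone. Half-maximal acetylcholine leaves you sensitive to both competitive and noncompetitive block, the known antagonist shows that we can detect inhibition, and three frogs guard against an odd batch.

What about the oocyte contributing to the current? I know this receptor passes calcium, which can open the oocyte's own calcium-activated chloride channels and amplify the response. A metabolite blocking those channels would look like a reversible receptor inhibitor. Water-injected cells wouldn't reveal that, because they lack the calcium entry, and metabolite alone would probably do nothing. Nothing you've said suggests such activity, so I regard it as a modest risk, but it survives your controls and is cheap to remove by buffering intracellular calcium.

Finally, would the result claim too much? Inhibition in an oocyte wouldn't prove why the worms slow down, but you are asking only whether the metabolite inhibits this receptor, as support for a wider study. The experiment fits that question.

So yes, let's proceed with your injections, numbers and controls, recording from oocytes loaded with the calcium chelator BAPTA if that isn't already part of the routine. I'm fairly confident you will get an interpretable answer either way.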